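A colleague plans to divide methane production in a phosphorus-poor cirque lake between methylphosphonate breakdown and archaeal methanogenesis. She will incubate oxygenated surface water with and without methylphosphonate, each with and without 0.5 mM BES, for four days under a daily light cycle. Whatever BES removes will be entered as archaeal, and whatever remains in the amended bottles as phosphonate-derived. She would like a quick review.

Add measurements of mcrA and methanogen 16S rRNA genes and transcripts, at setup as well as at the end. The inhibitor cannot divide these sources by itself, because it raises net methane production in about a third of such incubations. Her scheme would book the extra gas as phosphonate-derived while shrinking, or even reversing, the archaeal term.

She should estimate the response to methylphosphonate from the bottles without BES. All four treatments need triplicates, readings every 6–24 hours through hour 96, and repeats on other dates.

Why would an inhibitor yield more methane? The cause is not known. Photosynthetic bacteria may release it under stress, but BES might instead suppress methane oxidation or serve as a substrate. The increase does occur even when no methanogen transcripts are detectable at the end.

She should proceed with the revised design, calculating no archaeal share wherever BES raises the rate. Where the rate is level or lower, she should withhold judgment until the markers are in, and accept an archaeal contribution when expression and a decrease coincide.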